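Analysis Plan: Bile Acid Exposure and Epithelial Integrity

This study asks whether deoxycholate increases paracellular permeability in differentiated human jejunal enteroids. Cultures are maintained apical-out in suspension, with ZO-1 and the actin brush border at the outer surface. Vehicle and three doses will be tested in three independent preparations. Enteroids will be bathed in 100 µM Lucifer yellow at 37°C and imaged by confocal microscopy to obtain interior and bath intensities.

The scoring depends on which way the epithelium faces. Differentiated basal-out enteroids can pump Lucifer yellow into their closed lumens, probably through apical BCRP, and then need a retention test. That behavior rests on limited evidence and differs among labs, so it should be checked locally. Here the apical surface faces the bath, and efflux returns dye to the medium. Interior brightness can therefore be read as leakage, and we will use ordinary exclusion scoring.

1. We will select about 40 enteroids per condition in each preparation using transmitted light, so that fluorescence does not influence selection. Small, round, thin-walled structures will be counted separately because they may lack a mature barrier.
2. We will image at dye addition and at 30, 60 and 90 minutes in calcium-containing medium. Acquisition settings will remain fixed and below saturation.
3. An analyst blinded to dose will outline the central cavity and an adjacent bath region in the same optical plane. After subtracting the background from dye-free images, we will calculate R as interior intensity divided by bath intensity.
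4. We will then add EDTA in excess of the medium's divalent cations and image 30 minutes later. Vehicle controls should stay dark through 90 minutes and fill after EDTA. A preparation that fails either check will be investigated before it is interpreted.
5. We will set a cutoff for R that separates vehicle controls before and after EDTA, and fix it before unblinding the doses. Enteroids above it at 90 minutes will be scored as leaky.
6. We will report the leaky proportion and median R for each dose and preparation. Doses will be compared with their matched vehicle controls, with the preparation as the unit of replication.

A dose-related rise in the proportion of bright interiors will be taken as evidence that deoxycholate weakens the barrier.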